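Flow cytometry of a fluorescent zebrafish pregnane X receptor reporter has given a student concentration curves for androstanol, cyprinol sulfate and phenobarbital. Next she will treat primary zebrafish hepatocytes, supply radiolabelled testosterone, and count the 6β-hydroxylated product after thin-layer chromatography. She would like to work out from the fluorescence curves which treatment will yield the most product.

Fit a separate maximum for each compound in the hepatocytes, carrying over only the concentration range from the reporter.

To see why, write the fractional response at concentration C as f = C^n/(EC50^n + C^n), with midpoint EC50 and slope n. Fluorescence is then F₀ + a × f, and enzyme activity is V₀ + b × f. A shared receptor makes the midpoints roughly similar. However, a and b also depend on how each cell type handles the compound and converts activation into output. Since b/a can differ between compounds, ordering a does not order b.

Thus phenobarbital can trail androstanol in a reporter yet yield roughly double the product, although fish have no constitutive androstane receptor. Cyprinol sulfate may barely induce. Evidence is limited, and hepatocyte clearance of steroids and bile salts is only a possible cause, which assaying spent medium would help test.

Expose for 48 hours across each reporter range, extending phenobarbital to 3 mM with viability checks. Convert counts to pmol/min/mg, fit the curves, and rank V₀ + b.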